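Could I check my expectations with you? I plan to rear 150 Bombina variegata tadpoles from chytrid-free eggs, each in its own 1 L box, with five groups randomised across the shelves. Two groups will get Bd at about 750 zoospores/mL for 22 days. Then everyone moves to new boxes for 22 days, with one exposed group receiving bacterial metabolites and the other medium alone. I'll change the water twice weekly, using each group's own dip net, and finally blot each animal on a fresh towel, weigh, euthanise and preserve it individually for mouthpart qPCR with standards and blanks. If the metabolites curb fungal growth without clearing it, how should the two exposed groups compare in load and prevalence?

Let's follow a zoospore. It enters a box with about 750,000 others, swims for a limited time, and encysts if it reaches keratinised mouthparts. There it matures over several days and releases offspring, which reinfect the mouth or leave with the water. Moving to new boxes and changing the water for another 22 days leaves essentially none of the original inoculum, so we should be measuring established infection.

Could our zoospore reach another group? It cannot swim between boxes, and separate nets close the obvious route. It could ride a net to a groupmate, but that animal has already had the same large exposure and the same treatment. A stray droplet carries very little compared with what an infected mouth releases onto itself, so it is unlikely to erase a real difference in load. At sampling, fresh towels and individual tubes limit DNA transfer, provided we also clean the dissecting tools between animals. The unexposed groups and blanks would reveal appreciable spread.

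Next we ask whether its home is still there on day 44. Tadpoles shed their keratinised mouthparts around Gosner stages 41 to 42, and Bombina can develop quickly in warm conditions. This would matter if animals reached metamorphic climax, particularly in one group more than the other. We can see that coming, so we record stage and bring sampling forward for all groups if necessary. Before that point, mouthparts are the right tissue.

If the metabolites curb growth without clearing it, we expect lower qPCR loads in the treated group and similar prevalence in both. Infection was established before treatment, and a lightly infected animal still counts as positive. Measured prevalence might dip if some loads fall below detection, but load is where your effect should show, and unchanged prevalence would not mean that treatment had failed.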